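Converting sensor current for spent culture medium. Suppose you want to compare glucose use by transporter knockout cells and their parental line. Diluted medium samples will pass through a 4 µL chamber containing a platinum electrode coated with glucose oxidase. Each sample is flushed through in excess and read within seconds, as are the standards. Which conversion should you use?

Use the ordinary calibration line. Oxidase electrodes can overread when a tiny volume sits still long enough for the enzyme's hydrogen peroxide to accumulate, which calls for enzyme-free controls and possibly a peroxide model. Here each flush replaces the liquid, and the reading is over before peroxide can build up.

Subtract background current, divide by the slope from your standards and multiply by the dilution factor. Subtract that concentration from the fresh-medium value, then multiply by culture volume to get glucose consumed. Compare the two lines on those values, per cell and per hour.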